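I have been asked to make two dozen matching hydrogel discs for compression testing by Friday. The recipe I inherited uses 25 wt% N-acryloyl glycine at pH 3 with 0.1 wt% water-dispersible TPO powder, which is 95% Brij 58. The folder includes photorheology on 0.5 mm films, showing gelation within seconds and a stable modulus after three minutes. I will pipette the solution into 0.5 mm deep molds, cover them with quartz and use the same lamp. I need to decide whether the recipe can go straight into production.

My first thought is that this powder is nearly all surfactant. That matters when the solution has to break into droplets in flowing oil. There, Brij 58 lowers the interfacial tension and can turn regular dripping into jetting, so a loading that behaves well in films can give wildly uneven particles. For that job I would start near 0.001 wt% and allow about 20 minutes of light.

But my solution goes into molds. The walls set the dimensions, and nothing has to pinch off from a nozzle. The discs also match the films in thickness, so the photorheology is the right guide. Cutting the powder would only mean validating a new recipe for no benefit.

I will keep 0.1 wt%, check the pH, fill the molds without bubbles and match the light intensity at the sample to that used on the rheometer. Five minutes should take me comfortably past the modulus plateau. I will check conversion on the first disc by FTIR, then cast the rest and measure their thickness before testing.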